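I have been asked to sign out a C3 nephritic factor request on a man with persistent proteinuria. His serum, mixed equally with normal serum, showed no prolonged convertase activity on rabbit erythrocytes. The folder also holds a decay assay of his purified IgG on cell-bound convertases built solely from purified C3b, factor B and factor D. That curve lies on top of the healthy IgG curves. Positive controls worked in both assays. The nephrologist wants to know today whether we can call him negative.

Whole-serum results always describe what an antibody does in the presence of properdin. Some nephritic factors stabilize the convertase only when properdin is absent, so they look negative in serum even though they may still bind in an ELISA with a little properdin added. If the serum result were all I had, I would want a parallel time course with properdin blocked.

However, the second assay used only C3b, factor B and factor D, with purified IgG. There was no properdin to suppress anything, and his IgG still did nothing. An inhibited antibody had its chance there, and a dependent one had its chance in serum. I can handle this as an ordinary negative.

First, I will check the serum worksheet to see that convertases were assembled under C5 blockade and that lysis was developed separately. I will also verify that the scoring times, normally about 30 and 40 minutes, fell after the pooled control had returned to background.

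Second, I will average his lysis at those times and divide it by the pool's average from that run. The ratio should fall below our cutoff of the healthy donor mean plus three standard deviations. As always, I will make sure that no outlying donor has pushed the cutoff up.

Third, I will record the IgG decay result alongside its healthy and positive controls, listing the components so that a later reader can see what was tested.

Finally, I will report that no C3 nephritic factor activity was detected in either assay. There is no subtype to assign, so I have no reason to order an inhibitor run or a binding titration. I will remind the nephrologist that this result does not exclude other causes of complement dysregulation.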